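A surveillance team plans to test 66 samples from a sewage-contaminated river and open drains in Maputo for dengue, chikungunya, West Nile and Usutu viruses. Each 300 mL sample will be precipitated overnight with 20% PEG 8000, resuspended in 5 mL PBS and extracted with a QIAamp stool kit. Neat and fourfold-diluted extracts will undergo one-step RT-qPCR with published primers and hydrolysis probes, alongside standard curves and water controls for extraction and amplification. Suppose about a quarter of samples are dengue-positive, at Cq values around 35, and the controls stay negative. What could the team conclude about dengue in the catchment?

PEG precipitates much more than virus, so the pellet will contain bacteria, their nucleic acids and humic material. PBS resuspends this mixture, and the stool kit removes many inhibitors while recovering a broad range of nucleic acids. The first question is whether that background could imitate dengue. A false signal would generally require both primers and the hydrolysis probe to match the same short stretch of an unrelated sequence. Nonspecific products alone do not cleave the probe. For established dengue assays, cross-reaction sufficient to explain about sixteen positive samples is unlikely, even in sewage. Sequencing a few amplicons would be useful confirmation for a first local report.

The standards are another possible source, because they contain the exact target and trace carryover gives late Cq values. However, contamination affecting a quarter of samples should also appear in the extraction or amplification controls across the runs. Their remaining negative argues against it.

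The other side effects mostly reduce signal. Some RNA will degrade, stick to tubes, remain in the supernatant or escape a kit optimised for DNA, although its silica membrane also binds RNA. Residual humic material may inhibit the enzymes. Fourfold dilution should delay an uninhibited reaction by about two cycles, so a smaller delay suggests inhibition, while occasional dropout from a starting Cq of 35 is expected. These effects weaken negatives and concentration estimates but do not create positives.

The team could reasonably conclude that dengue RNA is present at low measured levels, most likely reflecting recent infections among people whose waste enters these waters, and consistent with local circulation. The positive quarter describes samples and cannot be converted into human prevalence. It does not demonstrate infectious virus or waterborne transmission, and negative samples do not exclude any of the four viruses. Clinical testing and mosquito surveillance around positive sites would be justified.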